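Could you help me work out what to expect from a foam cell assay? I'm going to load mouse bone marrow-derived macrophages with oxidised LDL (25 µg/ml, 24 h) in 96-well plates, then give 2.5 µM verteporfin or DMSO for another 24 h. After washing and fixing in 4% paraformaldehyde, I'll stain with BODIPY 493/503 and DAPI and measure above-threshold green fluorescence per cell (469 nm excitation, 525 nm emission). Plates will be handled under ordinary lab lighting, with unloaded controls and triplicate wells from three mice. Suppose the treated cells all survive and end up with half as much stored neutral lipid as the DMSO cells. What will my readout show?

BODIPY 493/503 partitions into neutral lipid, so halving the store should reduce the stained droplet volume correspondingly. The question is whether verteporfin disturbs that relationship.

Verteporfin is fluorescent, but it emits near 690 nm, well outside the 525 nm channel. It could instead quench BODIPY or bleach it through singlet oxygen. However, it absorbs relatively weakly at these excitation and emission wavelengths, free drug is washed away, and the dye is added only after fixation. Substantial quenching would require roughly millimolar drug within the droplets, while substantial bleaching would require more than brief imaging is likely to deliver. Room light can activate verteporfin in living cells, so shielding the plates is sensible, but survival and the lipid change are already given here.

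Thresholding is a likelier source of modest distortion. Shrinking droplets can fall below the cutoff and exaggerate the decrease, while background membrane staining can soften it. Neither should reverse or hide a twofold change when the threshold is fixed across wells and loaded cells are clearly separated from unloaded controls.

The readout should therefore show clearly lower green fluorescence per cell with verteporfin, at roughly half the DMSO value, with similar nuclear counts. It may fall somewhat below half if many droplets are near the threshold. The decrease will reflect real loss of neutral lipid, although the stain cannot distinguish cholesterol ester from triglyceride.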